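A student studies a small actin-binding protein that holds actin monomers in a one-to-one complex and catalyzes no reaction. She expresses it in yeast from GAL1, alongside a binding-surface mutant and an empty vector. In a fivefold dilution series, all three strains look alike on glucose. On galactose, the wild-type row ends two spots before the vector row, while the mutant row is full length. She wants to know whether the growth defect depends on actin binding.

**Question 1. Can she use the glucose plate as an ordinary control?**

Yes, she can. That use becomes unsafe with a potent enzyme, because the few molecules made under repression can each modify many targets. Wild type may then be inhibited on glucose, while a slightly active mutant stops growth on galactose and hides the difference there. Her protein holds just one actin monomer at a time. A trace of it can occupy only a tiny share of an abundant target, with no turnover to multiply the effect. The matching glucose rows agree with this, so galactose is the plate to score.

**Question 2. How should she run and score the confirming experiment?**

She should grow several fresh transformants per construct in selective glucose medium, bring each to an OD600 of 1.0, and dilute in fivefold steps. She should then spot 4 µL of every dilution on selective glucose and galactose agar, including the vector on both, and incubate at 30°C for three to five days.

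After checking that growth on glucose is even, she should find the last growing spot in each galactose row. A displacement of k positions from the vector means approximately a 5^k-fold change. Her present two-position displacement is about 25-fold for wild type, with no detectable defect for the mutant.

**Question 3. What may she conclude, and what remains to be checked?**

The usual reading applies, and the result supports inhibition through actin binding. However, a mutant that is missing or misfolded would also allow growth. She should compare protein levels after a brief induction and confirm that the purified mutant is folded but binds actin poorly. If those checks pass, she can report the galactose comparison as her result and show glucose as the loading control.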